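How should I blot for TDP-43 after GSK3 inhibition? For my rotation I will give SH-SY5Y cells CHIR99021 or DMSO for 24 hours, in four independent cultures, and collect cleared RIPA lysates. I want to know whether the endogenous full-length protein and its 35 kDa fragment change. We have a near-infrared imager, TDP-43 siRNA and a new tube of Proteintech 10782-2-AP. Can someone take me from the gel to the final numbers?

Get Abcam ab57105 as well before you start. In these lysates it detects full-length protein and a faint 35 kDa band, whereas your antibody shows the former but not reliably the latter. Your treatment lowers the fragment by more than half without clearly changing full-length protein, so a blot that misses it would suggest the drug did nothing.

Nobody knows why the antibodies differ, and a cross-reacting band hasn't been excluded. The evidence is also limited and qualitative, and not every lab gets the same result, so make the comparison yourself.

1. Prepare DMSO, CHIR99021 and TDP-43 siRNA lysates, and load two identical sets on a 4–12% gel.
2. Wet-transfer to PVDF and separate the sets.
3. Incubate one with ab57105 at 1:1,000 overnight at 4°C, followed by a near-infrared anti-mouse secondary. Probe the other with 10782-2-AP and its matching secondary. Include a loading control on both.
4. Look at both overexposed, as you will probably need that to see the fragment.
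5. Find a 35 kDa band that decreases with siRNA and is strong enough in DMSO to be measurable after losing more than half its signal. The decrease is support rather than proof of identity, since TDP-43 knockdown itself inhibits GSK3 in this line.
6. Measure each band from raw data where it isn't saturated. Subtract local background, and make sure the bright 43 kDa band isn't spreading into your fragment box.
7. For each culture, report full-length over loading control, fragment over loading control, and fragment over full-length.

Let step 5 pick the antibody for your four cultures. If just one works, use that one, and if both work, take either. If neither works, give your full-length result and say the fragment was undetected, which does not mean absent.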